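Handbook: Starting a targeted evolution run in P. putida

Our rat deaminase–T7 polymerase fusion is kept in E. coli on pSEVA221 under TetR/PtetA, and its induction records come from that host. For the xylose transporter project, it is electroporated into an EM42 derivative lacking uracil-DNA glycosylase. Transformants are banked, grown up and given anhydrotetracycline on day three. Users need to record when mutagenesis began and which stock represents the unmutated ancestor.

Induction records describe a cassette in one host only. This one can be nearly fully active in uninduced P. putida even at low copy number, so expect about 1-fold induction.

1. Freeze the ancestor before electroporation, because banked transformants may already carry mutations.
2. Build a GFP version of this exact plasmid. The failure is thinly documented, labs report mixed results, and other cassettes with this name are inducible, so yours needs its own test.
3. Run cytometry on both hosts with zero and 0.5 µM inducer at zero, one and two hours. E. coli confirms that the reagents work.
4. Include empty-vector cells, because using uninduced cells as the blank would hide constant expression.
5. Compute (induced − empty)/(uninduced − empty) from medians. A value near one with superimposed bright peaks means always on. Only separated peaks justify titration.
6. Unless the test shows repression, date mutagenesis from plasmid entry, since counting from day three omits generations of exposure.
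7. Keep an always-on construct for continuous evolution, but retune or replace the regulator if you need a defined start.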